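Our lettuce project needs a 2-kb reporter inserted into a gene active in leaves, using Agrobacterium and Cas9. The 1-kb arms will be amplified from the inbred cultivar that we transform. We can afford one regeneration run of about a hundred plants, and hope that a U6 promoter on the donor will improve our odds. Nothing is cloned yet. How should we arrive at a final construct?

Mismatched arms often worry people, but yours come from the very line you're editing.

I'd concentrate on the fact that one expensive run will depend on an aid whose location is still open. Something added to boost a process can succeed or fail according to how it is arranged, and without a known mechanism you can't reason out the right arrangement.

U6 is such an aid in Nicotiana benthamiana, where limited evidence shows no gain from the left end and roughly fourfold from the right. Lettuce may differ, but the obvious left-end design could leave you with an effectively unassisted donor and no knock-ins.

Let a leaf assay choose. Clone U6 forward outside the left arm, and separately backward outside the right arm, and keep a promoterless reference. Bracket each module with guide sites. Using one nuclease and guide set and an in-frame reporter with an intron, compare two-day signals against the reference in three independent infiltrations, then regenerate with the winner. If lettuce won't give a usable transient signal, the right-end reverse design is your best bet.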